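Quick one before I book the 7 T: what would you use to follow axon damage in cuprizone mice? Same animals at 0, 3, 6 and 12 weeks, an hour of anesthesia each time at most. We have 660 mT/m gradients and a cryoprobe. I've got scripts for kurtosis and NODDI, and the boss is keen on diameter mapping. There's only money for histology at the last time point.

I'd use multishell diffusion with your kurtosis scripts, plus magnetization transfer for myelin. I wouldn't make diameter an endpoint, since at 660 mT/m the resolution limit is roughly 2 to 3 µm and most mouse callosal axons are below 1 µm.

1. Acquire b = 1000 and 2000 s/mm² with 30 directions each, at about 125 µm in plane with 0.5 mm slices. Allow 25 minutes, leaving 15 for magnetization transfer and anatomy and 20 for setup. Hold body temperature steady, since diffusivity depends on it.

2. Make axial diffusivity in the caudal corpus callosum your primary outcome. It tends to fall with early axon injury, although microglia contribute and it can normalize despite chronic damage. Radial diffusivity and kurtosis help follow demyelination. NODDI can run on the same data, but its neurite density is also affected by myelin loss and glia.

3. Scan age-matched controls throughout, because the white matter is still maturing.

4. At 12 weeks, stain for APP, neurofilament, myelin and Iba1. This won't validate the early changes, so if possible, fix a few extra mice at 3 and 6 weeks to stain when money allows.

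If your boss wants diameters, reserve some final callosal tissue in glutaraldehyde for electron microscopy, which gives you g-ratios too.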